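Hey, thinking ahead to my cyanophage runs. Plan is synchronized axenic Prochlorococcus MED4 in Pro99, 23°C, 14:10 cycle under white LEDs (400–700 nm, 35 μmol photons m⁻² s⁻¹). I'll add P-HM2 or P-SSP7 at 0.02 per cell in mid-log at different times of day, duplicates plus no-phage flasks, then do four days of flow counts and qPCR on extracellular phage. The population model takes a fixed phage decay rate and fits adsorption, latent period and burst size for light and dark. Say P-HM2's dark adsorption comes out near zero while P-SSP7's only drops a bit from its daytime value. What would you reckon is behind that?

Let's start with where this model comes from: phages of heterotrophs, whose hosts stay about equally receptive around the clock. MED4 runs on light, so its energy supply and surface can change at dusk. Separate light and dark parameters allow for that, but we still assume constant phage decay.

Could the lamps inactivate phage and mimic daytime adsorption? We would need losses comparable to removal by the cells, and much larger for P-HM2. Dim, UV-free LEDs make that unlikely, and qPCR still counts inactivated particles, so light damage would not look like disappearance from the medium.

Could we be confusing failed attachment with stalled replication? Cell counts alone might, but phage that attach and stall still leave the extracellular pool. With hosts in fiftyfold excess, the first hours after a dark addition should separate these cases: free P-HM2 stays level while P-SSP7 falls.

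So we'd read this as a real difference between the phages. P-HM2, a myovirus, most likely needs light or a photosynthetically active host for stable attachment, while the podovirus P-SSP7 uses a receptor or entry step that remains available at night, even if its replication slows. To separate illumination from time of day, we could darken daytime cells and illuminate night-time cells, then use DCMU to test whether photosynthetic electron flow is required.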